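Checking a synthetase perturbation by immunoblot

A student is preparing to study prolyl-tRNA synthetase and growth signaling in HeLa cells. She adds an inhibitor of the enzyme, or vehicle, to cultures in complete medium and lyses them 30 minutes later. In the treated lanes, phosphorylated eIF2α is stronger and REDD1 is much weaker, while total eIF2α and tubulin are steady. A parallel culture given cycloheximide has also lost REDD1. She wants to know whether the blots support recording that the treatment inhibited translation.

They do. These markers need particular caution when a synthetase has been depleted for days and normal-looking bands are offered as evidence of normal translation. A protein's steady-state abundance equals its synthesis rate divided by its degradation constant, and over days both can adapt. Cells can then lose most of their protein synthesis with no fall in REDD1 and no rise in eIF2α phosphorylation. Such experiments require metabolic labeling.

Here the cells were lysed after 30 minutes, so days of adaptation cannot have occurred. REDD1 turns over within minutes, and when its production is suddenly blocked, the existing pool drains away. The cycloheximide lane confirms that it behaves this way in these cells. The rise in eIF2α phosphorylation agrees, since it is an expected response to uncharged tRNA.

The student should therefore proceed as usual. She divides the REDD1 signal by tubulin and phosphorylated eIF2α by total eIF2α, then compares each ratio with vehicle across replicates. She can record that both markers indicate acute inhibition of translation and move on to her signaling experiment.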